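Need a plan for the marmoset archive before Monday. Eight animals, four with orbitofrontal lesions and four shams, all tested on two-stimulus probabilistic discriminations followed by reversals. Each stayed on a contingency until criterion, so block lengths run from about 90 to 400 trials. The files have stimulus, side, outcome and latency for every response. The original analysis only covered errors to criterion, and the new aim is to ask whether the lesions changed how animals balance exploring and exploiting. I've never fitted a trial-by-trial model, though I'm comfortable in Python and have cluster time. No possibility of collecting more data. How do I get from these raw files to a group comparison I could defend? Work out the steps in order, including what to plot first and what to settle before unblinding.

First, have someone mask the animal IDs and groups. Check your parsing reproduces errors to criterion, then plot each animal's choices around reversals, win-stay and lose-shift rates, side bias and latencies.

Next, fit Q-learning with softmax per animal, carrying values across reversals and resetting for new stimuli. Compare versions adding side bias, separate win and loss learning rates, and a choice trace (a running average of past choices, with fitted weight and decay). Habit can outlast value relearning, so without the trace, choosing the old favourite can look like exploration. Simulate groups differing only in habit, then only in randomness, with your criterion rule to check you can recover parameters and tell them apart. If you can't, report stay/shift and lower-value choice rates with both interpretations.

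Before unblinding, fix the model, exclusions and one primary outcome, probably log inverse temperature with the trace included. Include checks using the first 90 trials per block, since slow learners contribute more, and late trials before the first reversal, where habit and value agree.

Finally, show all eight animals, the effect size and an exact permutation test. With 70 allocations, the smallest two-sided p is 0.029, so a null is inconclusive.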